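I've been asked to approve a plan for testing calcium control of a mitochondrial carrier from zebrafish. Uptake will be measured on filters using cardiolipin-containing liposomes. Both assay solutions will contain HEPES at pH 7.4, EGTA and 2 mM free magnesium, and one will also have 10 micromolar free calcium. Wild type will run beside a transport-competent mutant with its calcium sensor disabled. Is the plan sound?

My first question is what else changes when the calcium goes away. I know that human citrin in anionic liposomes and salt-free buffer can stop transporting when calcium is chelated and nothing replaces it. Adding calcium then looks like activation, even without a sensor domain. That confusion arises when calcium is the only divalent cation available.

Here the recipe gives both solutions 2 mM free magnesium. The calcium-free vesicles are therefore well supplied, and 10 micromolar calcium changes the free divalent total by only half a percent. The comparison does not involve withdrawing and restoring the bulk cation supply.

The mutant provides the other thing I need. Because it transports, a failure to respond would be informative, whereas a dead protein would tell me nothing. If calcium stimulates wild type and leaves this mutant unchanged, I can assign the response to the sensor. If both respond alike, I cannot.

I see no reason to alter the buffers or add another arm. I'll approve the comparison as written.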